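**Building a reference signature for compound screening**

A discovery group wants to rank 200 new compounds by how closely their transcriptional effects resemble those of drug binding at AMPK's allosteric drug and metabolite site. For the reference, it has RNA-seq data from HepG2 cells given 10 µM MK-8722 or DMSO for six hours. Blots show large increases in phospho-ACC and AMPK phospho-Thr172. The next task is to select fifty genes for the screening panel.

Establish the reference dose before selecting any genes. At 10 µM, MK-8722 can impair respiration, raising AMP and activating AMPK indirectly. A panel drawn from these data could therefore reward compounds that stress mitochondria. Filtering it against an AMPK knockout would not solve this, since both routes need the kinase.

Treat HepG2 cells with 0.1, 0.3, 1, 3 and 10 µM for six hours in the screening medium, alongside DMSO and phenformin as an energy-stress control. Blot for phospho-ACC, phospho-raptor and phospho-Thr172. Rebuild the signature at the lowest dose that strongly phosphorylates both substrates while leaving Thr172 near baseline. If titration is impossible, rebuild it at about 1 µM.

A climbing Thr172 signal is a warning, although it falls short of proof because drug binding can also shield the site from phosphatases. Measuring oxygen consumption helps to interpret it. The suggested doses rest on brief exposures in a few cell types, without transcriptional readouts, so verify the window locally before ranking compounds against it.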